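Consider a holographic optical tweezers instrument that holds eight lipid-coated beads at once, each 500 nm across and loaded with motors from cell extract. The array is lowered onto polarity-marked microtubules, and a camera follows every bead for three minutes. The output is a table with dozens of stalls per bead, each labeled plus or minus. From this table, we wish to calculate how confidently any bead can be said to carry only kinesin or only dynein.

A lowered bead presents roughly a tenth of its surface to the microtubule, and successive stalls tend to reuse the motors engaged there. Direction is therefore drawn approximately once per placement. Let a bead carrying both motors draw plus with probability p. Then n independent draws all agree, concealing one motor, with probability pⁿ + (1−p)ⁿ. Our table has n = 1, giving probability one however many stalls accumulate. To increase n, raise the array, blank the traps briefly while tracking each tumbling bead, recapture, and lower again. For p = 0.5, six active placements leave about 3%.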